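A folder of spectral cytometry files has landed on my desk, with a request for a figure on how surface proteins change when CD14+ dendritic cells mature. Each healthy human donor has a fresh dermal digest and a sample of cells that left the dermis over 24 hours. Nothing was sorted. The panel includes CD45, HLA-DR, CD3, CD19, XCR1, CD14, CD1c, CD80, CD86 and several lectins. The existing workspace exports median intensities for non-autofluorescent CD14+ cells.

The mature cells had to leave the tissue to be measured, and the fresh ones did not. That matters as much for medians as for sorted RNA. The digest's CD14+ gate mixes CD1c+ dendritic cells with CD1c− macrophages, and essentially only the dendritic cells get out. Siglec-1, which is higher on macrophages, would therefore show an exaggerated drop.

I'll do the sorting in software. Within live CD45+HLA-DR+ singlets, I'll remove CD3+, CD19+, XCR1+ and autofluorescent events, then export medians for CD14+CD1c+ cells in every file and compare them within donors. CD1c fades a little overnight, so I need fluorescence-minus-one controls for each preparation and must keep the weak positives. Lectins, CD80 and CD86 stay out of the gates because they are my readouts.

I'll plot the digest's CD14+CD1c− cells alongside, to show which apparent losses reflect missing macrophages. Since this pattern has not held in every lab, I'll check that those cells are rare in our emigrant files and request a digest of post-culture dermis. Whatever change survives could still include other effects of culture.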